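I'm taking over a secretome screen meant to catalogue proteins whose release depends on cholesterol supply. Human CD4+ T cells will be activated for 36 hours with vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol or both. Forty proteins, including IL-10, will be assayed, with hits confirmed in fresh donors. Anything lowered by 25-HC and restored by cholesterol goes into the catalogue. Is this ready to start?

Forty readouts invite chance hits, but confirmation in fresh donors deals with those. I'm less happy that every entry rests on one rule, which equates reversal by a product with dependence on that product. Whenever an additive turns off the inhibitor's action, effects of that inhibitor can reverse together, whatever their individual causes. Replication just repeats the mistake.

Our catalogue could thus be too long, mixing proteins that need cholesterol with ones that need an intermediate or respond to 25-HC in some other way.

Under these very conditions, soluble cholesterol returns SREBP-2 target transcripts from their repressed state, instead of pushing them lower. I can't explain that, and the mechanism isn't known, but it means I can't assume a bypass.

Before starting, I'll add RNA collection from all four arms, and qPCR for LDLR, HMGCS1, FDFT1 and DHCR7, scaled to each donor's vehicle. The heading "probably dependent on cholesterol supply" is allowed only if those genes stay repressed in the double treatment. If they rebound, as I expect, the heading becomes "suppressed by 25-HC and counteracted by cholesterol", with no upstream metabolite ruled out.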